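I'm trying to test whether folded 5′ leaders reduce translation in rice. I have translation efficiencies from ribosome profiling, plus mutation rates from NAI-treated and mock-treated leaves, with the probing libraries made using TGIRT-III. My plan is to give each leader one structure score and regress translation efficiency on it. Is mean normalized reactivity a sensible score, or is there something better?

People usually normalize all bases together and average across the leader, but here that score could partly measure adenine content. With NAI and TGIRT-III, adenine can show the smallest mutation increase, even though it responds strongly in other SHAPE protocols. Adenine-rich leaders would look too folded, and any link between composition and translation could masquerade as a structural effect. Averaging will not remove that bias.

This expectation rests on a single protocol, so measure your own gap. At positions with at least 1,000 reads in both libraries, subtract mock rates from treated rates. Divide the mean for adenine by the mean for the other bases in each replicate. Then compare bases at accessible, unpaired ribosomal RNA positions, where a deficit points to the assay.

If adenine still separates paired from unpaired positions, try normalizing each base separately, and keep that correction only if agreement with the known structure improves. Otherwise, leave adenines out. In either case, run the regression with adenine-free scores before attributing a trend to folding.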